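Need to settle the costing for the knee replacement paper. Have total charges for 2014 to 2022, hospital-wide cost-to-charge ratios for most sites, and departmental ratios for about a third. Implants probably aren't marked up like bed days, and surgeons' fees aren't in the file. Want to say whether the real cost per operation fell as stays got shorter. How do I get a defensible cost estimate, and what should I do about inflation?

I'd estimate facility cost as total charges times each hospital's own ratio for that year, and use the departmental third as a validation sample. State that surgeons' fees and post-discharge care are excluded. Leave sites without ratios out of the main analysis, then impute them as a check.

Departmental ratios only help if you can split charges by department, so request revenue-code detail for those sites. Cost them both ways and see whether the gap changes over time, since a steady bias matters little for a trend. Hospital-wide ratios tend to understate bed costs, and therefore the savings from shorter stays. If you only have totals, test plausible implant shares and markups, ideally using purchasing prices from a few sites.

Convert costs to 2022 dollars with the GDP deflator, assuming US data. Use the CMS hospital market basket as a sensitivity analysis, since it better addresses whether resource use fell. Avoid medical CPI, which reflects consumer spending.

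Fit a gamma model with a log link, including year, case mix and hospital effects, with errors clustered by hospital. Add length of stay afterward to see how much of the trend it accounts for.

Include outpatient operations if you can. Medicare removed knee replacement from its inpatient-only list in 2018, leaving sicker inpatients, so also show 2014 to 2017 separately and flag 2020 and 2021.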